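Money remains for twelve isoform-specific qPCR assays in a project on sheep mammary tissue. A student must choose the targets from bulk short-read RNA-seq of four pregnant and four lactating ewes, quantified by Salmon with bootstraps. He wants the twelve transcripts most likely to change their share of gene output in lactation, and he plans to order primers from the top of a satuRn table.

**Which ranking should guide the order?**

He should use diffSplice's transcript t-tests (edgeR 4.6 or newer). At four replicates, it finds much more than satuRn while controlling false discoveries.

**What input protects that shortlist?**

Shared reads inflate variance, so he should divide each transcript's counts by its catchSalmon overdispersion before filtering and fitting. This also aids limma and DEXSeq, but hardly DRIMSeq. Keep satuRn's counts raw, since division promotes false hits there.

**What should he check before buying?**

Reports from other labs conflict, so he should confirm that division raises the prior degrees of freedom.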